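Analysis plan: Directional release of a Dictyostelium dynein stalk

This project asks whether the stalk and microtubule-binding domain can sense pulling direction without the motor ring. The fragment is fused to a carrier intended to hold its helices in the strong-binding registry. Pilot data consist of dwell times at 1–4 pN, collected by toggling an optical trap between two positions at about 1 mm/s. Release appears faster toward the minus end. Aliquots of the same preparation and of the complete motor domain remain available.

The trap speed of 1 mm/s determines how we will treat the pilot. It can load a bond thousands of times faster than a slow ramp, and such jumps can generate asymmetry that ramps do not reproduce. Neither a larger sample nor removal of short dwells would repair an altered bond. Our conclusion will therefore rest on slow ramps.

**Acquisition.** With the trap stationary, we will sweep the stage in both directions along microtubules of known polarity. We will use 0.06 pN/nm and 90 nm/s, or 0.025 pN/nm and 225 nm/s if binding is weak. Eligible attachments must begin at zero force, which excludes rebinding during the bead's return to center.

**Estimation.** Because compliance makes loading slower than nominal and force dependent, r(F) will come from linear fits to the 200 ms before each rupture. For each direction, we will calculate k(F) = r(F)p(F)/S(F), where p is the normalized rupture-force density and S is the proportion of attachments reaching F. We will bootstrap confidence intervals and apply a Kolmogorov–Smirnov test to forward and backward rupture forces.

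**Controls.** The complete motor domain without nucleotide must show its stronger backward grip before we accept a symmetric fragment result. Low-force rates will be compared with inverse unloaded lifetimes from fluorescence, recognizing that vertical trap forces may accelerate release. Since a fusion does not guarantee registry, we will also cross-link the fragment's helices in the strong-binding registry and compare it with a similarly cross-linked motor domain.

**Interpretation.** Pilot and ramp rates will be plotted together for each direction. Agreement will justify retaining the pilot. Disagreement will be reported as protocol-dependent asymmetry and followed up with a range of jump rise times. Evidence for this effect is limited to one dynein fragment, with no proven mechanism or safe loading threshold, so we will not presume either outcome.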